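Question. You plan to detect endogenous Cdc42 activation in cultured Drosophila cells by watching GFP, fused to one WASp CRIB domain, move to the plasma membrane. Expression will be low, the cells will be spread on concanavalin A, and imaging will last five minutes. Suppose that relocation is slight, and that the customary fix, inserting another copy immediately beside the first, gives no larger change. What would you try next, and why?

Model answer. The fix adds binding strength to a probe whose signal is a difference between two states. Linked copies can reinforce incidental contacts as well as the intended one. If those contacts lie at the probe's destination, some of it arrives early and the difference shrinks.

Here the incidental contact is probably with phosphoinositides, although this explanation has not been tested. The small change could be mistaken for feeble Cdc42 activation, or for a need to add a third copy.

A direct WASp CRIB tandem is already membrane-bound in resting HeLa cells, and a weak promoter does not prevent it. Fly cells may behave likewise, so I would first compare unstimulated cells with cells expressing free GFP, looking for a rim.

I would then change the arrangement, either moving GFP between the domains or attaching one domain to dimericTomato. Both partly relieve prelocalization in HeLa, raising cytosolic depletion from roughly 15% for one domain to 20% and 30%, respectively. After excluding strongly rimmed designs, I would stimulate and rank the rest by 100 × (1 − after/before), using background-corrected cytosolic intensities.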